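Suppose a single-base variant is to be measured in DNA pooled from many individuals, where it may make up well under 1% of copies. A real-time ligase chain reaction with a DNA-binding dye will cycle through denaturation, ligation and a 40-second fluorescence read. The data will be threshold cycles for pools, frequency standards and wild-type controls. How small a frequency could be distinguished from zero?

That 40-second read matters, because wild-type DNA also generates signal. Exponential amplification gives Ct = a + b × log10(frequency), with b negative. A detectable pool must cross before m − 3s, where m and s are the wild-type Ct mean and standard deviation. Substituting gives the limit, 10^((m − 3s − a)/b), so earlier background raises it without altering the slope. In the ovine PRNP V136 assay, reading for 40 seconds instead of 30 advances background about two cycles and worsens limits roughly threefold, with efficiency unchanged. Other assays are untested, but the precaution is cheap, so program your cycler's shortest reliable read.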